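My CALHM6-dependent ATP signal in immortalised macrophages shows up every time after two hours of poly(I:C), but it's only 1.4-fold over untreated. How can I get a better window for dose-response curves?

My first try would be three hours with 100 ng/ml LPS plus 50 µg/ml poly(I:C), since CALHM6 has to be induced and ATP accumulates slowly. Keep normal calcium, as brief chelation doesn't trigger its release.

Also protect the released ATP with 1 mM ARL 67156 throughout, if you aren't already, and reduce serum, which also degrades it. Poor recovery of a 100 nM ATP spike left on the cells will tell you whether that matters. If untreated wells are well above medium blanks, handling may be adding background, so rest the cells for an hour after any medium change, add the stimulus in a small volume, and collect and spin only the top half.

Priming overnight with about 10 ng/ml IFN-γ is also worth trying. CALHM6 is strongly interferon-inducible, though more protein may not mean more at the surface. Include primed wells without stimulus, since the baseline may shift too.

Your line's optimum may differ, so compare LPS, ARL 67156 and priming at one, two, three and four hours. Run CALHM6-deficient cells and LDH alongside, and choose the largest CALHM6-dependent difference relative to scatter without extra death.

If the window stays small, use six or so replicates per dose and normalise between stimulated wild-type and deficient controls on each plate. A tight 1.4-fold can still give a usable curve, but if it's too noisy, try primary bone marrow macrophages, expecting only two- to threefold.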